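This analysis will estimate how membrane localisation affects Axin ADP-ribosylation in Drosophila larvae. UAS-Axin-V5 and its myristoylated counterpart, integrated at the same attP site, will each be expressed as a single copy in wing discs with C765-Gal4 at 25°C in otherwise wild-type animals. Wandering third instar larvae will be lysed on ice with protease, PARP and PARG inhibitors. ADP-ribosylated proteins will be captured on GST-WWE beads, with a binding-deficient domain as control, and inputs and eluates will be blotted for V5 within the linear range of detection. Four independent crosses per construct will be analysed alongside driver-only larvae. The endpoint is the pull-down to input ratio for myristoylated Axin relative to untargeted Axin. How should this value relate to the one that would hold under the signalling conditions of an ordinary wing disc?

The main question is whether the transgenes change the signalling state in which they are measured. Axin inhibits Wingless signalling, and Wingless itself promotes the accumulation of ADP-ribosylated Axin. If either construct shut the pathway down, the ratio would describe an abnormal disc. The shared attP site would not cancel this, since it matches transcription but not protein stability or potency.

That would require Axin to exceed its inhibitory threshold, however. Wing development tolerates a rise of roughly a few fold, as illustrated by tankyrase mutants, which accumulate Axin yet form essentially normal wings. C765-Gal4 is a relatively mild driver, and one copy at 25°C, with tankyrase-dependent turnover intact, is likely to stay within that range. The loss of signalling associated with strong Axin overexpression is therefore unlikely here.

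A second possibility is that the two proteins are recovered differently for reasons unrelated to their modification in the disc. Myristoylation could change abundance or increase sticking to beads. Dividing by input within the linear range accounts for abundance, and the binding-deficient domain would expose sticking large enough to matter. PARP and PARG inhibitors limit changes after lysis. Non-expressing larval tissues add competing ADP-ribosylated proteins but no V5, and this competition should be similar for both constructs.

The measured value should therefore approximate the one that holds under ordinary wing disc signalling, with no substantial bias expected in either direction. It represents relative WWE-detectable modification averaged over the expressing cells, which naturally receive differing amounts of Wingless. Normal wing margins and sensory bristles in adult siblings, or normal Senseless staining at the disc margin, would readily confirm that signalling is preserved with both constructs.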